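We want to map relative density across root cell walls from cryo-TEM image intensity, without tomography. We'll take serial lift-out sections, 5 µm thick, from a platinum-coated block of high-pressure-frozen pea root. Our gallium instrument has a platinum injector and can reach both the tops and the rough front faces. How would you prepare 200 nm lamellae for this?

Your measurement needs uniform thickness, and that depends on a chain of surfaces, each shaped by the one before. When an ion beam cuts in through an uncovered surface, the relief there probably becomes ribbing on the cut wall, which then coats imperfectly.

Your front faces need polishing before they will coat well, but that beam arrives through tops left naked by sectioning. Turning down the current doesn't reliably help. Any resulting thick stripes in the lamella would look denser, and thin ones lighter, so you could report wall layers that were made by milling.

Protect the tops before you polish. Start with about 20 seconds of organometallic platinum, with the grid facing the injector squarely. Next, with the grid perpendicular to the beam, clean each front face through that cap at 30 kV and 1 nA. Coat those faces for about 60 seconds at 10°, and thin in stages down to 50 pA.

This hasn't helped in every lab, so examine a trial lamella before measuring. Look for continuous front platinum and for any intensity bands that follow the milling direction.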